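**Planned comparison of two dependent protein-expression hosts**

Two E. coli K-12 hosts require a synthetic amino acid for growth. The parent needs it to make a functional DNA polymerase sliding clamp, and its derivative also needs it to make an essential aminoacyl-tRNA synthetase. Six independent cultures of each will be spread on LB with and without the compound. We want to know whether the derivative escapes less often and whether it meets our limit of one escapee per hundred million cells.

The standard analysis takes colonies on unsupplemented LB as the number of escapees, which fails if the plate kills cells that could grow elsewhere. This is a concern with D-alanine or diaminopimelate requirements, where escapees probably have fragile walls and an osmoprotective agar can reveal many more. Our hosts are restricted at DNA replication and protein synthesis, and both make their own wall precursors. That reason for adding protective agar is absent, so the standard LB analysis will be used without adjustment.

1. We will wash each culture to remove residual synthetic amino acid and determine its viable count from dilutions on supplemented LB.
2. We will spread at least 10⁹ viable cells per culture across several unsupplemented plates. Parent and derivative will be handled together on the same batch of agar.
3. Plates will be kept at 37°C and read daily until the totals are stable, so that slow growers are included.
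4. Colonies will be restreaked on unsupplemented LB. Only those that grow again will be scored.
5. Each culture's frequency will be its scored colonies divided by viable cells plated. A culture yielding none will be assigned a 95% upper bound of three divided by cells plated, which is 3 × 10⁻⁹ at the minimum input.
6. We will show every culture's value and give confidence intervals for each host and for the derivative-to-parent ratio, treating cultures as the replicates. If the derivative yields no escapees, the ratio will be given as a bound.
7. The derivative will pass if its upper confidence limit is below 10⁻⁸. We will call it improved if the interval for the ratio lies wholly below one.

These conclusions will apply to the present genotypes. Further edits will trigger retesting, and survival in process waste will be assessed separately.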